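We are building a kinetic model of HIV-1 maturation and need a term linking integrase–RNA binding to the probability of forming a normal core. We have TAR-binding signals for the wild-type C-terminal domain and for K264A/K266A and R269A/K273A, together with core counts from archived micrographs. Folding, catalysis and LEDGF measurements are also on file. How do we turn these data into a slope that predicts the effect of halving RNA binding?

The C-terminal residues that bind TAR also bind the host protein INI1/SMARCB1, so one mutation can change two inputs to your model.

An unsaturated binding signal is roughly background plus a term proportional to bound complex. Subtracting background and dividing by wild type therefore gives retained binding:

(mutant − background)/(wild type − background).

Call this R for RNA and I for INI1. As a simple illustration, write the excess of abnormal cores as

D = a(1 − R) + b(1 − I).

Your prediction needs a. However, both double mutants impair the two interactions about equally, so I ≈ R and

D ≈ (a + b)(1 − R).

The fitted slope is thus a + b, and the fit could look excellent even if a were zero. Folding, catalysis and LEDGF data cannot help because none measures I.

Measure R and I in parallel Alpha assays, using biotinylated TAR and INI1 residues 183–304 at subsaturating concentrations in about 100 mM NaCl. Include W235F, which keeps both interactions, and W235E, which loses both. Estimating a requires a mutant with low R and near-normal I, or independent evidence. Until then, model disruption of the shared surface.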